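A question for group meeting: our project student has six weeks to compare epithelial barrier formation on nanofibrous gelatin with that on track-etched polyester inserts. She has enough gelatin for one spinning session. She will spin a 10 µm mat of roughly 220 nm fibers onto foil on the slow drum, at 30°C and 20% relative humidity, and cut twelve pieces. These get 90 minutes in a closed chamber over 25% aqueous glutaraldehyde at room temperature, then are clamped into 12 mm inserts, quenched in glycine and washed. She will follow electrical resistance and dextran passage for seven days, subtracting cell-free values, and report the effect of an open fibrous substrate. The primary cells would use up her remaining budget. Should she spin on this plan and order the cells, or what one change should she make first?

Her conclusion requires that the cells sit on open fibers, so I need to follow the mat through to seeding. The spinning itself looks reasonable. Warm, dry air helps the fibers arrive dry, and a slow drum gives a random mesh. Fibers of 220 nm should leave pores small enough for epithelium to bridge. A 10 µm mat is delicate, but clamping supports it and tears should show in the cell-free readings. Residual aldehyde could harm primary cells, but she already quenches and washes.

The chamber troubles me more. A 25% glutaraldehyde solution is mostly water, about 94% by moles, so the enclosed air will approach saturation. She would be moving very fine, water-soluble fibers from 20% humidity into conditions where they absorb water and soften, possibly faster than crosslinking fixes their shape. They could fuse toward a film, and a mat this thin has little protected interior. Shortening the exposure might only leave them liable to swell or dissolve in medium.

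Would her controls reveal that? Not reliably. A fused gelatin sheet is a hydrogel that can still pass ions and some dextran, and cells may grow well on it. Subtracting blanks corrects for the support's own barrier but says nothing about its surface. She could get convincing curves and attribute them to fibers that were no longer there. I cannot say that will happen, but the risk is substantial, and all twelve pieces would share it with no gelatin or money for a repeat.

I would have her spin as planned but replace the humid vapor step with EDC/NHS crosslinking in about 95% ethanol, in which gelatin does not dissolve. I am fairly confident this is the safer route. She should treat an offcut first, soak it in medium at 37°C for a few days, and confirm open pores by electron microscopy after critical point drying, before treating the rest and ordering cells.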